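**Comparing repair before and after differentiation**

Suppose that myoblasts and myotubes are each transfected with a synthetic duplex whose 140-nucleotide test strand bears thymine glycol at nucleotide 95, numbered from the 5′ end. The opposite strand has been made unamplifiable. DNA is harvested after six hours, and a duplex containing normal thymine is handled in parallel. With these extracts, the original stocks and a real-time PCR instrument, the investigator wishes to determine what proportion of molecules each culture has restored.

Two choices largely determine sensitivity. The first is where the test primer stops. It should place A opposite nucleotide 95 and terminate opposite 94, one position past the damage. Although this looks like a way around the lesion, such a primer extends poorly until the site is repaired, giving approximately five to six cycles of discrimination. A primer ending several bases earlier relies on an incomplete polymerase block and leaves more false signal. The optimum may vary with sequence, so endpoints 96 through 93 should be compared on both stocks.

The second choice is the polymerase, which must be non-proofreading Taq. With proofreading, only about a cycle of discrimination remains.

Begin with 1 attomole to 1 femtomole of template. For a modest further gain, run ten cycles with annealing falling from 64 to 60 °C, followed by thirty at 60 °C.

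Amplify an undamaged region of the same strand as a reference. Define ΔCt as test minus reference, and ΔΔCt as sample ΔCt minus control ΔCt. At near-perfect efficiency, apparent repair is f = 2^(−ΔΔCt). Corrected repair is (f − b)/(1 − b), where b is the apparent repair of untreated damaged stock.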